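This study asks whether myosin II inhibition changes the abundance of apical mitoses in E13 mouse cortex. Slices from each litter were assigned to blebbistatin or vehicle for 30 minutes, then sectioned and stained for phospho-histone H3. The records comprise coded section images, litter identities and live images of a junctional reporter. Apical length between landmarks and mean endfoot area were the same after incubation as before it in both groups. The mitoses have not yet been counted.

**Choice of outcome.** Counts per length become misleading when treatment resizes the apical surface. Brief nocodazole exposure, for instance, can lengthen it about 1.2–1.3-fold and dilute mitoses by roughly 20%, in which case treated density must be multiplied by the measured expansion. Here, both length and endfoot area held steady. We will therefore analyze ordinary, uncorrected density.

**Measurement.** A scorer blind to treatment will trace the curved apical edge and count the positive cells adjoining it. Density will be 100 × count ÷ length in μm, with sections pooled to give one value per slice.

**Comparison.** We will estimate the difference between blebbistatin and vehicle, with litter as a blocking factor, and give its 95% confidence interval. Since accounts of drug-induced shape changes vary between laboratories, the length and area measurements will accompany the result for readers to check.

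**Interpretation.** A difference will be read as a change in the abundance of apical mitoses. Assigning it to nuclear arrival or to mitotic duration would require tracking individual cells.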